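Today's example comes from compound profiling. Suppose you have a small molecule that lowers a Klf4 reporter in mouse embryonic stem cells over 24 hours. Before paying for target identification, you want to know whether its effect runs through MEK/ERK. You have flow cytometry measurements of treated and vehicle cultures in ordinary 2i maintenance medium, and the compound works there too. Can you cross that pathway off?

You cannot yet, because 2i only silences ERK for part of the day. Its GSK3 inhibitor, CHIR99021, raises ERK phosphorylation, which resurfaces some 8 hours after feeding despite 1 µM PD0325901. No transgene induction is needed. Nanog autorepression illustrates the danger: it carries on in 2i, yet vanishes in serum/LIF with PD alone, where ERK stays suppressed.

So make PD alone your deciding condition. Grow cells for at least two passages in serum/LIF with PD, CHIR, both, or neither. Split each into compound and vehicle cultures, with three or more biological replicates. Subtract background from the reporter medians and compute 1 − (compound/vehicle).

Experience with the rebound varies between labs, and your compound is untested, so blot phosphorylated and total ERK at 1, 4, 8, 12, 16, and 24 hours. Put PD and 2i on the same membrane.

An effect that is lost under lasting suppression but retained where ERK recovers points to dependence. Cross the pathway off only when the compound works with ERK demonstrably suppressed all day.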